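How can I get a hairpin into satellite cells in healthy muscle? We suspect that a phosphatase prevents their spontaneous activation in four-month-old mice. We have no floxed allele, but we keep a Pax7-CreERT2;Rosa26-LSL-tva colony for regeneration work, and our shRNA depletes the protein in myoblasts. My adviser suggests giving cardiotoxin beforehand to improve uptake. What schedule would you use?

Leave out the cardiotoxin and inject concentrated RCASBP(A) into the tail vein daily for three days, beginning three days after tamoxifen. Although this vector favors cycling cells, repeat dosing can reach a scorable number of TVA-bearing satellite cells without damage. A toxin would activate both groups and obscure whatever your phosphatase does.

Use CMV-mCherry with either your U6-driven hairpin or a scrambled one. Check a few mice at 72 hours, when fibers should still be dark. Three weeks after the final dose, fix the remaining muscles immediately and stain for laminin with Pax7 or MyoD.

Red single cells in controls should be more than 95% Pax7+ and less than 5% MyoD+. If the phosphatase maintains quiescence, expect knockdown to raise both the MyoD+ share and the ratio of red fibers to red single cells. Total Pax7 counts may never move.

This has not worked equally well for everyone, so first measure what fraction of Pax7+ cells you label. Include TVA-negative mice for background and EdU during dosing to detect bias toward dividing cells. Your conclusions will cover only labeled cells.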